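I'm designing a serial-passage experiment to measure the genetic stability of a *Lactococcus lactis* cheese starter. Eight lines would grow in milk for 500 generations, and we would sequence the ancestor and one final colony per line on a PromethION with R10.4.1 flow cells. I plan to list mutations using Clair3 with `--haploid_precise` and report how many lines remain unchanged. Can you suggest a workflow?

An empty variant list is too little evidence for calling a line unchanged. In R10.4.1 reads from *Klebsiella pneumoniae* ST323, Clair3 treats some true SNPs as heterozygous, and that setting discards them without notice. The same loss is unproven in *Lactococcus*, but one missed mutation could change your verdict, so begin here.

1. Map all nine samples to the ancestor's genome at roughly 100×.
2. Call them with BCFtools as well, and run Clair3 with the setting on and off.
3. Wherever BCFtools accepts a SNP that Clair3 calls heterozygous, examine coverage, mapping quality and each strand's bases, including in the ancestor.
4. If real changes are missing, a reasonable first try is to gather both callers' positions from all samples and tally the bases afresh in each. Accept variants that predominate on both strands in uniquely mapped reads at typical coverage, and send uncertain ones for Sanger sequencing.

Whether mapping or assembly does better varies by organism. Validate a couple of clones with Illumina, and consult polished assemblies before declaring any borderline line stable.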